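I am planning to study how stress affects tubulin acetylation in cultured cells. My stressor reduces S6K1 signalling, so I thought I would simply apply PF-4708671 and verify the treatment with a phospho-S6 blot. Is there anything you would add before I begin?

Try the actual stressor first. PF-4708671 raises S6K1 Thr389 phosphorylation and lowers tubulin acetylation in unstressed PC3 cells, while sulforaphane does the reverse in mouse fibroblasts. Phospho-S6 falls in both cases, so your check would miss the difference.

Before substituting in your cells, run drug and stressor together in separate wells, each with a matched control. Begin at 10 µM drug for 3 hours and adjust. Blot for phospho-S6 and acetylated and total tubulin. If both suppress phospho-S6 but acetylation diverges, keep the stressor as your model.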